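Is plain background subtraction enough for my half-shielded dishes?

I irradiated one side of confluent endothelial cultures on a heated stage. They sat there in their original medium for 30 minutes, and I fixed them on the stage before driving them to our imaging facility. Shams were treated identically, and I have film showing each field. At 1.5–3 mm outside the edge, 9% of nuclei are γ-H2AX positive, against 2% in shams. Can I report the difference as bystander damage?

Yes, your excess is 9 − 2 = 7 percentage points.

Transport becomes a concern when living cultures are moved between irradiation and fixation. Cells seem to pass on and renew the damage signal, and swirling the medium probably washes the necessary messengers away from their surface. That can lower distant damage in a way that shams cannot reveal. Your cells, however, stayed on the warm stage until they were fixed. Signalling had ended before the drive, so you need no extra handling comparison and no warning about underestimation.

Carry on with the usual analysis. Set the field edge from your film, for example at two thirds of peak intensity, and confirm that a dose at the film's detection limit produces no response. For each distance bin, work out 100 × positive nuclei / total nuclei and take away the sham value. If you scored at low magnification, verify some fields by counting foci at high magnification. Report the profile with its variation between independent dishes, and specify the 30-minute fixation, since the response may peak later.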